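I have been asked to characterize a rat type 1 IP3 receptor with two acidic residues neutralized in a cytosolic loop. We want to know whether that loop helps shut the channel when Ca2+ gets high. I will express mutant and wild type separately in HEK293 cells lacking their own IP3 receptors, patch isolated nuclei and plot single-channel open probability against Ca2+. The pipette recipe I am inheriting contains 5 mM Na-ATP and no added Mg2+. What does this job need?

The ATP is the first thing to change. At 5 mM Na-ATP without added Mg2+, a mutant with weakened Ca2+ inhibition can shut down just as wild type does. That happens with mutations at the CD site, a putative inhibitory Ca2+-binding site, in human IP3R1 homotetramers in DT40 nuclei. I don't know whether my rat loop behaves that way, so I need both low and high ATP before I can call it normal. Saturation of ATP's effect on Ca2+ sensitivity might be the reason, or it might be something else, such as the extra salt. Lowering Na-ATP deals with either.

First, I'll make my main solutions with 100 µM Na-ATP, 1 µM IP3 and no added Mg2+, plus a second set with 5 mM ATP. Extra IP3 is no shortcut, because the CD-site double mutant stays masked at 10 µM.

Second, I'll choose Ca2+ levels that cover the wild-type rise, peak and fall in each set, going well above 10 µM. Low ATP should cost me little peak activity, but I expect the peak to move from below 1 µM to roughly 1–10 µM. Stopping at 10 µM could miss the fall entirely.

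Third, since ATP binds Ca2+, I'll calculate and then measure free Ca2+ in every buffered solution.

Fourth, I'll record both genotypes and compare them within each ATP level. If activation and peak are similar but the mutant stays more open where wild type declines, its inhibition is weakened.

Finally, I'll report both conditions. A gap confined to 100 µM ATP would tell me that high Na-ATP hid the defect, without telling me how. With no gap at either level, I'll write "no defect detected under these conditions," since both could miss one. I'll start with the 100 µM series.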